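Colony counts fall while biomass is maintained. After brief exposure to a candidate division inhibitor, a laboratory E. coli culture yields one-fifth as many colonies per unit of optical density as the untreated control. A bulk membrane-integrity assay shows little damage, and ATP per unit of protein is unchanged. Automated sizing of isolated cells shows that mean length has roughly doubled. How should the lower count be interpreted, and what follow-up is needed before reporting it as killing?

Read it as fewer colony-forming units per biomass, which need not mean death. Doubling length roughly halves the cells per OD, leaving about 2.5-fold unexplained. Chains or clumps are my first suspect, since each gives one colony and sizing isolated cells excludes them. Failed recovery on plates is next, and neither bulk assay excludes it.

Image the unfiltered plating suspension with membrane and viability stains, count objects in a chamber, and compare colonies per object with the control. If you see clumps, repeat in a Δflu strain, which lacks the adhesin Antigen 43. Cephalexin can increase clumping through this adhesin, though your compound may not. Track absolute CFU per mL before exposure and for two hours after washout. A rebound that outpaces biomass growth suggests delayed division or separation.

Report killing only if counts fall and stay below the starting value, ideally with time-lapse on drug-free agar confirming that cells fail to regrow.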